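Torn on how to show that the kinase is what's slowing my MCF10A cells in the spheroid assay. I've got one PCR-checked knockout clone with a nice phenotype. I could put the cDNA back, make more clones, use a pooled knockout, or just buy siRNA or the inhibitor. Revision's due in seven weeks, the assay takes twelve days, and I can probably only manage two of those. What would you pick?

I'd do the cDNA rescue and the pooled knockout. Rescue shows that your clone's phenotype depends on the kinase, while the pool shows that it isn't peculiar to one clone, a real concern with MCF10A.

1. This week, order the reagents and blot the clone to confirm that the protein is gone, since PCR can't establish that. If the clone still expresses Cas9 and the guide, the cDNA needs silent changes at the guide site or PAM.
2. In weeks two and three, transduce the clone with wild-type cDNA or empty lentiviral vector, and give parental cells empty vector too. Use a modest promoter, aim for roughly 30% infection, and select as a pool. Add a kinase-dead version if you can get it in time, as that tests whether catalytic activity matters.
3. Alongside that, edit parental cells with two new guides separately, plus a non-targeting control. Electroporated Cas9 protein and synthetic guides are quickest. Look for about 80% protein loss, and use the pools early, before their composition drifts.
4. In weeks four to six, run three independent assays started a few days apart, leaving week seven for analysis. Use one lot of matrix and horse serum, score blind, and check that rescue expression is near the endogenous level.

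I'd skip new clones, because isolating and validating them would use most of your time. siRNA tends to fade well before day twelve, so a negative result would tell you little.

The inhibitor is the best fallback if the rescue construct isn't in hand by the end of week two, provided it's reasonably selective. Use a few doses, refresh it at each feed, and treat the knockout too, where any further effect suggests off-target activity. If the reviewers specifically asked about kinase activity and you can't make the kinase-dead construct, use the inhibitor in place of the pool from the start.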